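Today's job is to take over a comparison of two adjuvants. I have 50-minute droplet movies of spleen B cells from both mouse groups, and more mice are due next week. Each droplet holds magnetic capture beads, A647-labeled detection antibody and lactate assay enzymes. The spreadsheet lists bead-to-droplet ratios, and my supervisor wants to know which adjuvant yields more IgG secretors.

The A647 shares its droplet with both live cells and lactate enzymes. That combination can wipe out fluorescence, perhaps unequally between adjuvants, without the ratios showing it. Next week I need each group with and without lactate reagents. Before counting secretors, I will calculate every occupied droplet's percentage fall from initial whole-droplet brightness to its later minimum. My cutoff will be the median plus three standard deviations for cells without those reagents. Larger falls mean unmeasurable IgG, and I will report their frequency. If they are common, the leftovers are biased, so I will compare adjuvants using the enzyme-free runs.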